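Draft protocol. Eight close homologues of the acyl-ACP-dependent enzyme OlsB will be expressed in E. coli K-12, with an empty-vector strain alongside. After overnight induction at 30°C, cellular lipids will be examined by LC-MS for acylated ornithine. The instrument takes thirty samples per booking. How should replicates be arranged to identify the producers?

Comments. Host lipids might be mistaken for product, but the empty-vector strain covers that.

Relying on a host to provide a foreign enzyme's substrate can hide activity when that substrate is scarce. This is probably why GH3-like enzymes can appear dead in cells, and are best screened in lysate with ATP, magnesium, amino acid and detergent-dispersed free acids, both plain and hydroxylated. Your enzymes draw on acyl-ACP, which growing E. coli makes continually for its own membranes. Whole cells usually serve well for this family, so one booking will do.

1. Grow three independent colonies of each of the nine strains.
2. Extract equal biomass from all 27 cultures.
3. Run them in random order with three solvent blanks.
4. Score products that recur across replicates and are absent from controls.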